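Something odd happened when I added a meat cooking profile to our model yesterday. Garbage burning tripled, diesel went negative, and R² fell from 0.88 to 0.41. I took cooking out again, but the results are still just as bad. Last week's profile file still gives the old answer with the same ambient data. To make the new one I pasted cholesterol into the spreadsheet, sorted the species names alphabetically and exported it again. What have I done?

You most likely sorted the species names without their numbers, so the values now sit against the wrong compounds. That would scramble every source, which explains why removing cooking changes nothing while last week's file still works.

To confirm it, open both files and compare a few distinctive values by name, such as levoglucosan in wood smoke, EC in diesel and triphenylbenzene in garbage burning. If the names have moved but the numbers are in their old order, that is the fault. If values are displaced by one position from a certain point onwards, the cholesterol paste shifted some cells. Check the uncertainties too, since they set the weights and could have been left behind separately.

If every name still has the right numbers, your software may be matching species by position, so the sorted profiles no longer line up with the ambient data or species selection. Restoring the original order fixes that. Failing this, compare the exports in a text editor for small values rounded to zero, altered delimiters or truncated names.

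Whichever it is, rebuild from a copy of last week's file and discard yesterday's results. First export it unchanged and check that you get an R² of 0.88, which tests the export itself. Next add cholesterol at the end, with a value and uncertainty for every source and the same name as in the ambient file. Leave it out of the fit and confirm that the answer is unchanged. Finally, add cooking in the same units as the other profiles and switch cholesterol on. There is no need to sort, but if you do, select the whole table first.

You haven't yet had a fair test of the cooking profile. Once it is in properly, expect modest shifts in the other sources. If garbage burning still jumps or diesel goes negative at that last step only, check the collinearity diagnostics and whether cholesterol is reliably above detection.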